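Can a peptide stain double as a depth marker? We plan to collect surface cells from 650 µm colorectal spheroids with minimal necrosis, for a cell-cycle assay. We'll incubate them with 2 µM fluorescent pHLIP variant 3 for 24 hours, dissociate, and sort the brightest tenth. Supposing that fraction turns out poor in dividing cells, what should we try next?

Best answer: You are using brightness to stand for access, with a label whose binding depends on its surroundings. Given time, such a label can pile up wherever it is best kept, however slowly it gets there. Your spheroids' acidic centres favour pHLIP insertion, so the brightest tenth will be weighted towards core cells. Tightening the gate would take you further from the surface.

Under your conditions, expect a moderate nonspecific signal in the outer 50 µm, a trough at about 50-100 µm, and a much brighter core. Retention of inserted peptide probably outweighs its limited penetration.

Try adding K-pHLIP with a different dye. This non-inserting control labels the rim but leaves the core unstained. Confirm both profiles on equatorial cryosections, since the pattern is known from only one line. Then compensate for spectral overlap and collect the control-positive cells as your surface fraction.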